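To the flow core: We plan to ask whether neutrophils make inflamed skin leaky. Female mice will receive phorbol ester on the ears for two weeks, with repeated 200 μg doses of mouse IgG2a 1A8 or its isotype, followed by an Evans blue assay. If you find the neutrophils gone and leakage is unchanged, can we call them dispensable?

Reply: That reading treats the depleted mouse as a control mouse minus one cell type. In a living system, something else may increase and take over the missing component's work.

Here the candidate is the monocyte. For unknown reasons, murinized 1A8 can clear neutrophils while raising monocytes in blood and inflamed skin. If they kept the vessels leaky, you would dismiss a real neutrophil contribution.

Please send blood at baseline, 24 hours after each dose and before redosing, plus endpoint ears. We will gate without Ly6G and count both populations per microliter and per ear, looking for gains as well as losses. If monocytes rise, repeat with rat 1A8 and its own isotype. It depletes less efficiently, so we must verify that it substantially lowers skin neutrophils and leaves monocytes steady. Unchanged leakage under both regimens would then argue against a neutrophil role.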